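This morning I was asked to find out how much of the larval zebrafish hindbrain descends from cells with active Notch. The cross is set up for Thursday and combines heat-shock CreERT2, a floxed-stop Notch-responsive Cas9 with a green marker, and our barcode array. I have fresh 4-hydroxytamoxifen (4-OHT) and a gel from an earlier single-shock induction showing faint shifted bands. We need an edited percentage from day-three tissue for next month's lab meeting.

My instinct is to add two more shocks, since excision is permanent. But each probably provides too brief a supply of CreERT2 to recombine many cells, and I would stay near one barcode in five. Many closely spaced pulses should get me nearer four in five, with little cost in survival.

On Thursday, at 8 hours post-fertilization, I'll warm the embryos to 37°C for 35 minutes and leave them in 10 µM 4-OHT at 28.5°C.

Friday matters most. At 24 hours, I'll load one carrier per PCR tube in 100 µl of the same solution and program 16 repeats of 37°C for 25 minutes and 28.5°C for 45. The lid heater stays off, and I'll replace the drug after repeat four.

On Saturday, around 48 hours, they get four hours in dishes of drug before I wash them and select green larvae.

Deletions will be longer, so I must save small amplicons and count unmappable reads. This schedule has little validation, so I'll sequence single-shock and cycled no-drug siblings and track deaths until day six.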